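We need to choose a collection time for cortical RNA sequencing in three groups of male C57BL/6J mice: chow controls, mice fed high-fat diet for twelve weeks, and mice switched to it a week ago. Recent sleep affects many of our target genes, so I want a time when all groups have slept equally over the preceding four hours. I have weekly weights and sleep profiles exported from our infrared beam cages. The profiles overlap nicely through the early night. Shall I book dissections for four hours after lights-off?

The usual approach is to collect where the exported sleep curves overlap, but beam scoring can create that overlap. Obese mice sleep about one to two hours more per day by EEG, notably at night, and scoring 40 seconds of stillness as sleep can remove the difference. Switching to 20, 30 or 50 seconds does not recover it. You could end up attributing sleep-driven gene expression directly to diet.

Matching on raw counts is also unsafe. After a week of high-fat feeding, mice can already sleep about as much as obese animals while remaining far more active. Choose the time from measured sleep.

1. Return to the raw counts and summarize them per mouse, by phase and two-hour bin. Label them locomotor activity, and drop the claim that sleep matches.
2. Record EEG/EMG in a pilot cohort of all three groups, at the diet durations planned for collection. This step matters most.
3. Compare the pilot's weight gain with that of unrecorded mice. Tethers combined with sparse bedding and no nesting material can prevent normal high-fat gain, so consider telemetry in home cages.
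4. Regress sleep and activity separately on both current weight and percentage weight change. Sleep may follow both, while activity follows only weight.
5. Total EEG sleep over the four hours before each candidate time. Choose a time when the confidence intervals for group differences lie within a margin you set beforehand. If none qualifies, treat sleep history as a possible contributor to expression differences.
6. Before using a proxy in the sequencing cohort, validate it against simultaneous EEG in every group and phase. Subtract EEG sleep from proxy sleep for each mouse. Differences in mean bias between groups must be well below your margin. Test any tuned cutoff on fresh animals.

The evidence here rests on separately housed cohorts and gives no way to correct your current curves, so wait for the pilot before booking.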